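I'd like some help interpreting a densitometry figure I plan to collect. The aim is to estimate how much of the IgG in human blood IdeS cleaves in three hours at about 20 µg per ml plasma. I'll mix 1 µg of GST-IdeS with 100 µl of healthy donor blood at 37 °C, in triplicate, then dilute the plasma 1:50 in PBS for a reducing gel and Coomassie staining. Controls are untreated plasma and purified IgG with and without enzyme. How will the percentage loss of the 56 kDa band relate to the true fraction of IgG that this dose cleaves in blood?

Many healthy donors carry anti-IdeS antibodies from streptococcal infections, so it is worth asking whether they could neutralize this dose. You have roughly 0.3 µM enzyme against 70 µM IgG, requiring only a few hundred cleavages per enzyme molecule in three hours. Antibodies would have to block nearly all the activity to prevent that, and they are themselves IdeS substrates. Any inhibition would also be part of the true cleavage in that blood, so it would not bias your measurement.

Loss of the 56 kDa band should therefore track the fraction of heavy chains cleaved, and I would expect cleavage to be nearly complete, with a new fragment at about 31 kDa. Read the percentage as a somewhat conservative estimate, because other plasma proteins migrate near that position and leave a residual band even after full digestion. Your purified IgG lanes will identify the substrate and product. Stop the reaction promptly in hot SDS buffer, keep staining within the linear range, and normalize to albumin when comparing with untreated plasma.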